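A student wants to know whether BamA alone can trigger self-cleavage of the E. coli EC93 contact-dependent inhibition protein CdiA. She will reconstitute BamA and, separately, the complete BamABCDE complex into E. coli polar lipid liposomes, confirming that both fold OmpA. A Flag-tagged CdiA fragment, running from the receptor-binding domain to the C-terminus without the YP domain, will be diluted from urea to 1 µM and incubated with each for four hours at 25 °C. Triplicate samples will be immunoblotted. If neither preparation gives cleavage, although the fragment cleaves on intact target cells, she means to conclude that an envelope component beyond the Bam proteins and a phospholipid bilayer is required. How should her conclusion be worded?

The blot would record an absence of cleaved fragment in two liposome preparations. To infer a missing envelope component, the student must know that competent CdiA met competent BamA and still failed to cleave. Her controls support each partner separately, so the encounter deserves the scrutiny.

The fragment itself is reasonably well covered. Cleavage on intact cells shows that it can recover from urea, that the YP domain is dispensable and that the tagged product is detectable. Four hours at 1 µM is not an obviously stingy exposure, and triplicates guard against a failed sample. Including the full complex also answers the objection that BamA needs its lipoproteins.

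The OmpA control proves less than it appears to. Does a bilayer that lets BamA fold OmpA necessarily suit CdiA? OmpA is a substrate of the machine, whereas CdiA uses BamA as a receptor and must then enter the membrane. That step could have its own demands on thickness and headgroup. Both preparations share one lipid mixture, so if it is unsuitable they fail together, with every control looking healthy. Her claim covers phospholipid bilayers in general, and she has tried one.

Which lipid would work cannot be reasoned out, and the answer so far rests on limited experimental evidence. For this fragment, E. coli polar extract tends to give no cleavage, while saturated phosphatidylcholines of 10 to 14 carbons support it with BamA alone, DMPC being best. The reason is unsettled. Repeating the incubation in DMPC would expose the difference.

She should write: “Neither BamA nor BamABCDE supported detectable cleavage in E. coli polar lipid liposomes. This lipid mixture may itself prevent cleavage, so no requirement for another envelope component can be inferred.” She should then retest BamA in DMPC, alongside empty DMPC liposomes to measure background.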